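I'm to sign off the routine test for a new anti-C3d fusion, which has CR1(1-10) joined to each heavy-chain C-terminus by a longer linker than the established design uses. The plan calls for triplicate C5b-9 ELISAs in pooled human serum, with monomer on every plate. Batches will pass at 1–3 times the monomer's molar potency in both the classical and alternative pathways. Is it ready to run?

That window comes from counting active units, and it's being applied to two different sets of targets. Units on a common tether can outperform their number when one anchors the other near a second target. How much they gain depends on reach and spacing, so one window needn't suit both tests.

My CR1 units may be able to bridge C3b molecules on the alternative-pathway plate. If so, I'd reject sound batches as too potent and accept ones that had lost a unit.

With the established design, the alternative-pathway advantage is about 6- to 12-fold, probably from bivalent C3b binding, while the classical advantage stays near two. I can only suspect that the longer linker behaves similarly, so I won't sign yet, or simply borrow those figures. I'll first verify that several batches are intact and unaggregated, then measure monomer IC50 over fusion IC50 in independent runs, with dilutions reaching both plateaus. Each pathway will get its own limits, set at the mean log ratio plus or minus three standard deviations.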